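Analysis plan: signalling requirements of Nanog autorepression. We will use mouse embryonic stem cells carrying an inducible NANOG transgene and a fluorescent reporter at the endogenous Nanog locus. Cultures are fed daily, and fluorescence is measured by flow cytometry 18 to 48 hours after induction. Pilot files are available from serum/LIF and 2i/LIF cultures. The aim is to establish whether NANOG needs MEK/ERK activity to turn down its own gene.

The primary comparison will be serum/LIF with and without 1 µM PD0325901 (PD). Persistence in 2i cannot establish independence, because its CHIR99021 (CHIR) lets phosphorylated ERK (pERK) return from about 8 hours after feeding, even in uninduced cells. PD alone should maintain suppression through 24 hours.

Secondary arms will receive 3 µM CHIR or both drugs, alongside our usual 2i medium. All cultures will adapt for at least two passages.

Because findings differ between laboratories, we will blot pERK and total ERK at 1, 4, 8, 12, 16 and 24 hours after feeding, continuing to assay end. PD and 2i samples will share a membrane. Any rebound will prompt titration of each drug separately.

Within each medium, we will confirm induction and calculate repression as 1 − (induced/uninduced), using background-subtracted medians from at least three biological replicates.

Repression that vanishes with PD alone but persists where pERK returns will indicate dependence, to be cross-checked with 2 µM SU5402 without CHIR. We will report independence only if repression survives continuously verified suppression.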